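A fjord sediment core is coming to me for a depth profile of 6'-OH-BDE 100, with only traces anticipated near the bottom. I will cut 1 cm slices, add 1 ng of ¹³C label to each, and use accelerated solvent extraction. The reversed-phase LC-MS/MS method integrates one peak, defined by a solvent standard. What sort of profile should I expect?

My definition of the analyte comes from material that skips the most severe step. Yet any step that supplies energy or catalysis may make additional species, leaving a mixture different from the original. I remember that RNA library preparation can create convincing false tags from its own primer, possibly because the copying enzyme switches templates where nobody intended.

In my case the step is extraction, and the extra species comes from the analyte itself. Native and labeled 6'-OH-BDE 100 are both known to form an unidentified OH-pentaBDE that emerges shortly before the parent, and extraction increases it. In richer slices, the label should compensate if both convert equally. In poorer ones, the remaining parent may be undetectable, so the profile could end too shallow and suggest too recent an arrival.

I will measure the product's offset with an extracted sediment spike alongside the standard. Since matrix moves retention times, each slice's labeled channel must tell me where the pair falls. Native peaks must coelute and show the confirmation transition, and I will flag product-only detections. For every standard, blank and slice, I will sum parent and product in each channel and only then calculate the native/labeled ratio.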